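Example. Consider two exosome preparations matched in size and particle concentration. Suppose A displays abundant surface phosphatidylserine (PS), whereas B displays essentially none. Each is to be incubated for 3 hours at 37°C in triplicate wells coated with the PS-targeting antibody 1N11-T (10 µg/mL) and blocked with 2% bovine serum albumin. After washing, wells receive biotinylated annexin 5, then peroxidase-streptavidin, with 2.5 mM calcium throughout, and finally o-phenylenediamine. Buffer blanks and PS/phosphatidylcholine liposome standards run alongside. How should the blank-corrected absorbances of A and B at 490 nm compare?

A vesicle gives signal only if it is retained through washing and then binds annexin 5. Both steps are directed at PS, and 2.5 mM calcium supports annexin binding. Capture occupies only the face touching the well, leaving the rest available for detection.

Vesicles could stick to the wells regardless of PS, making absorbance a measure of particle abundance. To erase the difference, however, B would also have to bind detection reagents about as well as A. Albumin limits adsorption, and any B that remains offers annexin almost no ligand. Buffer blanks cannot correct for vesicle-dependent background, but it should be small and similar at matched size and concentration. Liposomes of phosphatidylcholine alone would help confirm this.

Capture also has a specific requirement, because 1N11 recognises PS through the bridging plasma protein β2-glycoprotein I. Exosomes in plasma have an ample supply, and those from serum-containing medium may carry some, but albumin blocking is not a dependable source. Its absence could greatly weaken capture of thoroughly purified vesicles, although it would not make B positive. The PS liposome standards would reveal this by giving a weak or flat curve in plain buffer.

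A should therefore give a clearly higher blank-corrected absorbance at 490 nm, with B close to zero, reflecting exposed PS. This assumes that β2-glycoprotein I is present during capture, so it should be added equally to samples and standards if their diluent lacks it. No useful fold difference can be predicted with B so near background.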